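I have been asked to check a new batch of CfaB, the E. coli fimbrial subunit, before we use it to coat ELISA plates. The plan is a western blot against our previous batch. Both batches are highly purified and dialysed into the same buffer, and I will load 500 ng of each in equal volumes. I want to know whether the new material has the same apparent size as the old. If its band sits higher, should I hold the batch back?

A band's position on an SDS gel depends on the protein and also on what is loaded with it, since salt, lipids, detergent and total load can all alter mobility. That matters when a crude sample is compared with a clean one. CfaB in E. coli whole-cell lysate consistently runs above purified CfaB, and for that comparison I would mix the standard into lysate lacking CfaB to get a fair reference.

Do my two lanes differ in that way? Both contain purified protein, so neither brings lysate into the gel. They also share a buffer, an amount and a volume. Whether the slowing in lysate comes from a cellular component, the suspension buffer or the load, nothing of the kind separates these samples. The old batch is already the right reference, and a clear offset would point to a difference in the protein itself.

I will mix each batch 1:1 with 2x Laemmli buffer, run them in adjacent lanes and compare them directly. The new batch passes the size check if the bands align, and I will hold it back if it runs clearly higher.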